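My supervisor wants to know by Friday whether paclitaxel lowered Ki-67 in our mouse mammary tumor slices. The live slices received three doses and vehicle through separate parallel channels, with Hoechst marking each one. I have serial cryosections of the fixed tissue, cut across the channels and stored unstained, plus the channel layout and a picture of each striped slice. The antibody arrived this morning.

Before any buffer touches these slides, I must photograph the Hoechst on dry sections. The stripes can survive fixation and cutting, but rehydration can send dye into all the nuclei, leaving me unable to locate the doses. Even a preview in PBS risks that.

Today I will thaw the slides sealed with desiccant, let them air-dry in a drawer, and record each whole section unmounted, including its outline. I will confirm that the delivery face is labeled and that the stripes fit the layout and slice pictures. Since the evidence for spreading is only qualitative, one spare gets photographed before and after a drop of buffer.

Tomorrow I can stain those same sections for Ki-67, with DAPI if I like. I will register them to today's images by tissue landmarks, ignoring Ki-67, and carry over the channel centers. Each dose gets compared with vehicle using Ki-67 area divided by tissue area in equally wide, equally deep strips. The gaps cannot be assumed to be controls, because drug may have reached them.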